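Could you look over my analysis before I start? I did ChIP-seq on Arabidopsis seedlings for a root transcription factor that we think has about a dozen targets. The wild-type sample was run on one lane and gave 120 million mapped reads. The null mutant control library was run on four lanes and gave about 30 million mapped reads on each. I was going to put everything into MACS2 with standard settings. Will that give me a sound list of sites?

Yes, go ahead. Using every read becomes risky when a factor has few sites and its ChIP is around ten or more times deeper than the control. MACS2 can then miss peaks that random subsets near control depth recover. Your four control lanes total 120 million reads, however, so the libraries are balanced, and subsampling could simply cost sensitivity. Combine those lanes with `samtools merge`, then call the complete ChIP against the merged control at q = 0.05 with the Arabidopsis genome size. Inspect both tracks and confirm the sites by ChIP-qPCR against the mutant.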